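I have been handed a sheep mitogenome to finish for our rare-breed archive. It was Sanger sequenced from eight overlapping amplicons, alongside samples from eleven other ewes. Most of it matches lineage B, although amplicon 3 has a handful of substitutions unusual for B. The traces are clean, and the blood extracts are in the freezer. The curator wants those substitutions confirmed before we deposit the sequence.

My first thought is to redo amplicon 3. But suppose it comes back unchanged. I would know that it belongs to this ewe, and still know nothing about where the other seven came from. Mitochondrial DNA is inherited as one unit, so a change of lineage at amplicon edges suggests mixed-up tubes. The lone piece is the likelier stray, yet it could also be the only one that is hers.

I will first see whether its substitutions, and any absent B markers, fit another lineage or another ewe in the batch. Then I will return to her blood extract, because stored products would carry any swap forward. I will amplify all of amplicon 3, overlaps included, plus at least one other amplicon that distinguishes the candidates. If DNA allows, I will check all eight.

Each new read gets its own lineage assignment. If amplicon 3 turns into B and the rest holds, I replace that whole amplicon. If the rest changes instead, I redo the genome. If both lineages remain, I look into contamination or nuclear copies. I accept the substitutions as private only when both sides repeat and fit one lineage.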